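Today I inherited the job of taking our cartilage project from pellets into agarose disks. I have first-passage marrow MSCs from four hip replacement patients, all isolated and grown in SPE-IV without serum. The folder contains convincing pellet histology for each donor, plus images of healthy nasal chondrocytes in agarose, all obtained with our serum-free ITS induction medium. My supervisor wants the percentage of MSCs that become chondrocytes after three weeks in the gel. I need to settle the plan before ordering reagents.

Survival in a pellet does not guarantee survival in agarose for MSCs raised without serum. On ITS induction medium alone, mine could be dying by day 10 while chondrocytes stay healthy. Nothing in that folder tests this. Lost contact and anchorage might be responsible, though the cause is unsettled.

So my key decision is to leave 5% SPE-IV in the medium from casting to harvest, which should protect the cells and still let them convert. I won't order ITS+ as a substitute, since I have no grounds to think its albumin is the protective component.

First, I'll make high-glucose DMEM with 5% SPE-IV, 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate and 100 nM dexamethasone, plus BMP-2 at 50 ng/mL and TGF-β3 at 10 ng/mL.

Next, I'll suspend 9 million cells/mL in 2% low-melting agarose and put 100 µL disks into 24-well plates. That means 900,000 cells per disk. They get fresh medium on each of the first three days, and every two to four days afterward.

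Each donor also needs spare disks without SPE-IV, for a side-by-side live/dead stain of undigested gels around day 10. The 5% figure is a single lab's working dose, and I don't know how large a benefit to expect.

On day 21, I'll digest each disk for an hour at 37°C in 500 µL of agarase at 100 U/mL. The order for cytometry is fixable viability dye, surface integrin α10, fixation, permeabilization and finally procollagen IIB. Around half the recovered cells may be dead, perhaps from extraction, so I'll gate those out and take survival from the intact gels.

My supervisor's number will be the IIB-positive share of live cells. Using α10 alone would undercount, total collagen II would include nonchondrogenic IIA, and matrix staining could miss collagen that is still inside the cells.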